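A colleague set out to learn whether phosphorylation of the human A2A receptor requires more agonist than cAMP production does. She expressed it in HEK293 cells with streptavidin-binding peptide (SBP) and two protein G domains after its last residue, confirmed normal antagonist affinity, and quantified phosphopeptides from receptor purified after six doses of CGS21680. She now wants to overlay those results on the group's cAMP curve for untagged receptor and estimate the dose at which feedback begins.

The overlay should wait, because the two receptors cannot be assumed to respond alike. A C-terminal protein G/SBP cassette can raise the cAMP EC50 of A2A about 20-fold without altering antagonist affinity, long though the tail is. Any gap between her curves could therefore come from the construct.

She should rebuild it in the order protein G domains, TEV site, SBP, receptor, keeping the native stop codon. The N-terminus is short and has no signal peptide, but a cassette there allows wild-type cAMP responses.

Next she should determine Bmax by saturation binding in about three clones and choose untagged controls with similar expression. Complete CGS21680 curves should give a tagged-to-untagged EC50 ratio close to one, allowing for clonal scatter, and comparable maxima. Including her old line will show how far it is displaced.

She can then repeat the phosphopeptide series and measure cAMP in the same validated line. Normal cAMP does not prove normal phosphorylation, so key sites need confirming on untagged receptor. She should also measure the surface fraction, since immature internal receptor can dilute agonist-dependent changes.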